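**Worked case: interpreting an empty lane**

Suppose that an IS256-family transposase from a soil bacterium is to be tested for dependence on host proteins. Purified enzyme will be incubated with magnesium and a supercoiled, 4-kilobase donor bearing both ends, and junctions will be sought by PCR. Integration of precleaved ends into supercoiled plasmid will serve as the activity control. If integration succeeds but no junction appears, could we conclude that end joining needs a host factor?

The positive control and the test examine different reactions, each on a single form of DNA. Such a control shows that a protein is active, but not that the conditions suit everything it does. Where successive steps have different substrate preferences, one can flourish while the other goes undetected, with no component missing.

Here supercoiled DNA serves both as the target in the control and as the donor in the test. If it helps the first and hinders the second, the enzyme will seem less self-sufficient than it is, and months could go into fractionating extracts for a factor that does not exist.

The conclusion would therefore be premature. The related transposase ISCth4 produces just this pattern: it prefers supercoiled targets for integration, yet forms detectable Figure-eight junctions only on linearized donor. Difficulty in bending supercoiled DNA into the active site is a possible, untested explanation. One enzyme is grounds for suspecting its relatives and no more.

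To check, open the donor at one backbone site before adding protein, preserving both ends and their flanks. Run it as the principal condition beside equal supercoiled donor, with no-protein and single-end controls. Linearize the supercoiled sample after stopping the reaction, and sequence any product. Genuine junctions from the precut donor would show that joining can occur without a host factor.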